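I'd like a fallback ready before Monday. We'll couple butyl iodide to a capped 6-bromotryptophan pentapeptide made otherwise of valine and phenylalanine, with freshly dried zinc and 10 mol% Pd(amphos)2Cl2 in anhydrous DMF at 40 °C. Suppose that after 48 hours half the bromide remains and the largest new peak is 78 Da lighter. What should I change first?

A sluggish reaction on a very nonpolar substrate raises the question of how much ever dissolved. A reactant locked in solid particles reaches the catalyst slowly, which probably favours side reactions.

Your lighter peak would be debrominated peptide, and that pairing of stalling with bromine loss is typical of hydrophobic peptides poorly soluble in DMF. You could easily blame the catalyst and waste another batch on more palladium or heat.

Change the solvent first. The coupling accepts DMSO, which dissolves these peptides, and DMF-rich mixtures seem to outperform pure DMSO. Check dissolution in dry 3:2 DMF/DMSO, degas, and repeat with the other conditions unchanged. The best ratio is uncertain, so also try 3:1, which can work even with some solid remaining. Judge by the product peak, aiming for 80–90%, with debromination below 10%.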